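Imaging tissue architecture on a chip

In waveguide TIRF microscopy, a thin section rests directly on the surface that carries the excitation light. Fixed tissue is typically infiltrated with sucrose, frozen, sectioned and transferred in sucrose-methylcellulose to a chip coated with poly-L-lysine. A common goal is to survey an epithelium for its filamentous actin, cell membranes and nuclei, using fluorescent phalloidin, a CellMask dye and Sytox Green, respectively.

The most important decision is to stain actin and membranes on different sections. Although one staining mixture seems economical, phalloidin in the presence of CellMask Orange or Deep Red leaves dense, bright deposits on the waveguide. These lie in the strongest part of a field only about 150 nm deep and can inflate actin counts and intensities. They arise with both Atto647N and Atto565 conjugates, but not with phalloidin alone, so a sticky fluorophore is an inadequate explanation.

1. Place neighboring sections on two chips, and keep all their solutions apart.
2. Wash in three changes of PBS, 10 minutes each at 37 °C, to remove transfer medium that would mask binding sites. Revisit this step first if labeling is inconsistent. For some preparations, 20 minutes at 0 °C works.
3. Incubate one section in roughly 1:100 phalloidin and the other in 1:2,000 CellMask, both in PBS, for 15 minutes at room temperature. Follow with two washes of 5 minutes.
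4. Counterstain each with 1:500 Sytox Green for 10 minutes, so that nuclei can serve as landmarks. Wash twice more and mount.
5. Illuminate the membrane sample through the waveguide until the background beside the tissue settles, and then acquire images. CellMask binds the chip itself, as do DiI and DiO. Dye closest to the surface probably bleaches fastest, and the remaining tissue signal usually stays stable for more than five minutes.
6. Examine the actin sample. Bare waveguide should lack spots, and labeling should trace recognizable structures such as brush borders.

Paired sections permit comparisons of tissue organization but cannot establish fine colocalization. If both signals are essential in one section, report scattered dense spots as probable co-staining artifacts and omit them from analysis.

The evidence for this effect is sparse, its mechanism is unknown, and it has not been shown on glass coverslips. To test it locally, image phalloidin with and without CellMask under matching conditions. Spots in both preparations suggest a different source.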